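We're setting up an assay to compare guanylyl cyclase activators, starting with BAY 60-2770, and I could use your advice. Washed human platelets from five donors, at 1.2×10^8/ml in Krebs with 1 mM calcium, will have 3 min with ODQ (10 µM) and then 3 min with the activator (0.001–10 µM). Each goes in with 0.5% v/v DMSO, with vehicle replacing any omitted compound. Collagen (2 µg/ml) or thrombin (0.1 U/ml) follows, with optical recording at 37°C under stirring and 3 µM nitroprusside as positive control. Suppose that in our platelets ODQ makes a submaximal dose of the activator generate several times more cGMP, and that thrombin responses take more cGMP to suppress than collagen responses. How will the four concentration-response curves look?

The direction of the ODQ effect follows from what it does to the enzyme. It oxidises the guanylyl cyclase haem, blocking stimulation by nitric oxide, whereas BAY 60-2770 favours the oxidised or haem-free enzyme. With several times more cGMP at a submaximal dose, your platelets will reach a given level of inhibition with less activator.

I did consider the 1% final DMSO, which can dampen platelet responses, especially to collagen. However, every cuvette receives the same amount, so it cannot create the dose dependence or the ODQ shift. It would have to weaken control aggregation substantially to spoil the comparison. At these agonist doses, I would expect a modest effect at most, which your vehicle traces will reveal.

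Plotted as aggregation against log activator concentration, all four curves should fall, with ODQ shifting each agonist's curve to the left. Collagen with ODQ will be the most sensitive, and thrombin without ODQ the least, possibly showing only partial inhibition at 10 µM. Collagen alone and thrombin with ODQ will lie between them, in an order that depends on whether the ODQ boost exceeds thrombin's extra cGMP requirement. Severalfold more cGMP need not mean an identical shift in IC50.

Normalise each curve to its matching control without activator, where ODQ alone should do little. Use nitroprusside without ODQ as the positive control, since ODQ should largely reverse its inhibition.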